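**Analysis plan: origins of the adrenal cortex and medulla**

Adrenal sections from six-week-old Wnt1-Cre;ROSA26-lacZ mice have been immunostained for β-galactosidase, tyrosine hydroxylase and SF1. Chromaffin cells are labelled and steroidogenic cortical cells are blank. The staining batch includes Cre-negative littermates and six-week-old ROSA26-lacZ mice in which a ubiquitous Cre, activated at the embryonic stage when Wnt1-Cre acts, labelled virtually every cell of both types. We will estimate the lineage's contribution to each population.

The ubiquitous Cre animals show essentially complete cortical labelling at six weeks. This reporter therefore recombines at the relevant stage and remains detectable in the very cells we intend to call negative.

Blank cells mislead when either property is missing. For example, CAG-CAT-EGFP can label the neighbours of postnatal olfactory receptor neurons but skip the neurons with both P0-Cre and Wnt1-Cre, while P0-Cre with ROSA26-lacZ labels a subset. An unvalidated negative would call for a reporter with a different locus and promoter. Reports of such failures are mixed, so each tissue needs its own check, and ours is already in hand.

We will proceed with the existing reporter. Thresholds will come from the Cre-negative littermates. In sections spaced throughout each gland, we will divide labelled marker-positive cells by all marker-positive cells, separately for tyrosine hydroxylase and SF1. Fractions will be reported per mouse, with the animal as the unit of replication. Unlabelled cortex will be read as having no detectable contribution from the Wnt1-Cre lineage, and labelled chromaffin cells as having a history of Cre activity.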